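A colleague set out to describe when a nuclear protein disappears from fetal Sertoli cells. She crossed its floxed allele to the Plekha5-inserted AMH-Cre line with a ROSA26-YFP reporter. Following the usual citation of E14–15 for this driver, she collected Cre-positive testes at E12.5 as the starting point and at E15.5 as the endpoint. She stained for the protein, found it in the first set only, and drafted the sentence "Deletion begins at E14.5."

The sentence is unsupported. A published deletion date shows only that recombination had happened by then. This driver can label essentially all Sertoli cells by E12.5, while existing protein lasts about another day. Her starting sample could therefore be fully recombined and still stain normally.

She should first stain the spare E12.5 sections for YFP. If labeling is complete, she needs E11.5 embryos, sexed by PCR, plus E13.5 and E14.5 to locate protein loss. Cre-positive reporter embryos with wild-type target alleles will show labeling without knockout effects.

Using GATA4 or WT1 with cord position where cords exist, and excluding the rete, she should score two fractions per embryo: Sertoli cells with YFP, and YFP-positive cells without protein. PCR on sorted YFP-positive cells will confirm target excision.

Each transition should be reported as an interval, or as "by" the earliest stage if that is already complete. The early timing rests on limited evidence, and other labs' results are mixed, so she must check it in her colony. Even E11.5 is not a proven negative.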